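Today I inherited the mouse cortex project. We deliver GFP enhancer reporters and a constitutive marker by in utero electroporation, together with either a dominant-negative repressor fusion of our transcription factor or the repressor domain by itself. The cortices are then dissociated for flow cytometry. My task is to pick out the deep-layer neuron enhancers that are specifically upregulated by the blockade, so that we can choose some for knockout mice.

Before we commit mice, I must know how much this fusion raises enhancers in general. A rise of about 2- to 4-fold is possible, though I cannot assume that size in cortex. Repressor alone will not cancel it, and an enhancerless reporter may be too quiet to show it. I will therefore give both effectors to a countable enhancer from an unrelated cortical cell type that our factor does not govern, using the same backbone. I will shortlist only candidates that increase significantly and whose fusion-to-repressor fold change clearly and repeatedly beats that enhancer's.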